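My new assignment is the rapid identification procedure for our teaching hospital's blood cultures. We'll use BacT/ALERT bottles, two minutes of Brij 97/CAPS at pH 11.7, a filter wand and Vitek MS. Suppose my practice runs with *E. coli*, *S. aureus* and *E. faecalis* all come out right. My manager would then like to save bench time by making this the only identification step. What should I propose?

Those three species identify well in this workflow, so passing them tells me little about the exceptions. The preparation misses *Cutibacterium acnes* in both patient and seeded bottles, even with formic acid. It often misses *Neisseria meningitidis* in seeded bottles. Both are identified from colonies, so I can't blame the database.

Could I just soften the lysis? That would help only if the buffer is breaking the bacteria open, and the cause might instead be too few cells on the spot or poor extraction. Growing colonies works whichever it is.

Other labs don't all get the same results, so I'll seed a few bottles containing blood with these two species and read them both ways. Meningococci stay in the biosafety cabinet. I expect direct failures alongside correct colony names, and any species showing that pattern goes on our colony-only list.

My proposal is to use the wand for speed and plate untreated broth from every positive at the same time, anaerobic plates included. Blanks get colony identification 18–48 hours later, with extra time allowed for *C. acnes*.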